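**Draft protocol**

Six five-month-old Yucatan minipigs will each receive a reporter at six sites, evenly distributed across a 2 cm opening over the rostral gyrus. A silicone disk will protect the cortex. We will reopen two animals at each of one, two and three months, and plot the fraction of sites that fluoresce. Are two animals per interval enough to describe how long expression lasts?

**Comments**

Before settling numbers, ask whether every interval offers the same tissue for inspection. If the accessible portion changes systematically, the resulting curve describes access as well as biology, and replication only makes that bias more precise. Blood-separating strips show the importance of position: for unknown reasons, plasma cut from beside the red cells yields more protein than plasma cut farther along.

Here the bony rim chooses the piece examined. Sites that it covers will be scored as negative, so expression could appear short-lived even if it is stable.

In young Yucatans, skull remodeling buries lateral cortex at this location within 1–3.5 months, while medial cortex remains visible. The observations are qualitative and establish no safe margin. Revise the layout before adding animals.

1. Group the sites in the medial half, spaced front to back and clear of the sagittal sinus and its veins.
2. Map them against vessels, recording distances from the rim at both surgeries.
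3. For missing sites, extend the hole laterally, resecure the disk, and check fluorescence.
4. Set the group size from the variation between pilot animals, using only sites actually inspected.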